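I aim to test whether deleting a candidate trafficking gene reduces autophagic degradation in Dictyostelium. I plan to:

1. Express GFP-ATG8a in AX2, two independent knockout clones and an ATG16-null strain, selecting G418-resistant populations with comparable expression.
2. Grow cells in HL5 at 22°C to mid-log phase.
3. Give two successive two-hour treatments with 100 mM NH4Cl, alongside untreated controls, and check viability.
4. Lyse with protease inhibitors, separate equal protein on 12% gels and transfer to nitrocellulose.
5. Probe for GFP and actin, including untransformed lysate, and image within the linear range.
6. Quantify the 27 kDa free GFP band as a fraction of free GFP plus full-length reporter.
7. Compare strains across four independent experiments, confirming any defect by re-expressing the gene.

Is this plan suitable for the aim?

Free GFP accumulates only when the reporter reaches lysosomes and is cleaved faster than the released GFP is destroyed. Dictyostelium lysosomes are very acidic and normally clear that fragment quickly, so the assay depends on slowing proteolysis without stopping it. Although 100 mM NH4Cl sounds excessive by mammalian standards, only roughly 0.1 to 0.2 percent is membrane-permeant ammonia in HL5 near pH 6.5. That is around 0.1 to 0.2 mM, acting against vigorous proton pumping, which makes partial inhibition plausible. The second treatment helps sustain it, and your viability check addresses the osmotic and ammonia stress.

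I also considered whether growing cells would generate enough signal. Four hours is roughly a third to a half of a doubling time, long enough for basal autophagy to deliver some reporter with little dilution by growth. Continued synthesis makes exhaustion of the full-length pool unlikely, so the fraction should not approach its ceiling. A faint fragment beside a saturated parent band would distort the ratio, but you are imaging within the linear range, and a 12% gel readily separates 27 kDa from the roughly 41 kDa fusion. Actin runs close to the fusion, which ordinary separate detection handles.

Cleavage outside the autophagy pathway, including during lysis, could mimic flux. The protease inhibitors limit this, and the ATG16-null strain measures what remains. Matching expression reduces the risk that excess reporter lowers the fraction in one strain. A trafficking mutant might also have altered lysosomal acidity and respond differently to NH4Cl, but the untreated samples help expose that, since poor fragment clearance would tend to raise free GFP without treatment. Independent clones and rescue address unrelated mutations.

I am fairly confident that the plan suits your aim, and I would go ahead unchanged. A lower free GFP fraction in both treated knockouts, read alongside the untreated lanes and restored by re-expression, would support reduced autophagic degradation, while leaving open which step is impaired.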